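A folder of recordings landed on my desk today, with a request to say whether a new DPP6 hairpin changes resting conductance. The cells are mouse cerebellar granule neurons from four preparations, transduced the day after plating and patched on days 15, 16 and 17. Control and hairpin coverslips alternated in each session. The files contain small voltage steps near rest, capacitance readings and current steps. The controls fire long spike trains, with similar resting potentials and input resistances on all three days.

My first question is how old the cells were. At 8–10 days in vitro, granule neurons are still changing electrically, and DPP6 knockdown has less effect on conductance than it does later. A weak result from that age could hide a working hairpin, even with controls patched alongside.

These recordings come from days 15–17, after the cells normally settle. The controls agree, since they fire repetitively and their resting properties show no trend. I have no reason to request older cultures or a time course, so I will do the ordinary comparison.

For each cell, I will divide the steady current change by the voltage step, G = ΔI/ΔV. I will take the difference between hairpin and control means within each preparation, then report the average difference and its confidence interval across the four preparations. Capacitance, resting potential and threshold current will go in the same table. If the hairpin works, I expect lower conductance and depolarisation with unchanged capacitance. If the difference is small, I will report it as small.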